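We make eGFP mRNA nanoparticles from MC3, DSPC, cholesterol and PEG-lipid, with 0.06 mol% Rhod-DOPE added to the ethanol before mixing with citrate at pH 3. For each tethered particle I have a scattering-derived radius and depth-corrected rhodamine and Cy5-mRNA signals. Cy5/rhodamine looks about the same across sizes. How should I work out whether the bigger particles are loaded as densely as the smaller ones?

Your flat ratio probably already means equal loading density. Reading rhodamine as area would wrongly suggest that doubling the radius halves the mRNA concentration. Expect premixed Rhod-DOPE to track volume, likely because protonated MC3 pulls the negatively charged dye inside along with the RNA.

Exclude empty particles and fit log intensity against log radius for both channels. Two slopes near 3 support size-independent loading. The dye's location is only inferred, so also run a batch with fluorescent PEG-lipid, whose slope should be near 2, to show that you can detect surface labelling.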